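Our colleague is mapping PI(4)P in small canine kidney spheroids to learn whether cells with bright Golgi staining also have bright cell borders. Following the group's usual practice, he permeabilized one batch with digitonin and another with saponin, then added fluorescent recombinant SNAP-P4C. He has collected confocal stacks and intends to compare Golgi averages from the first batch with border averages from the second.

Batch averages cannot reveal whether two signals vary together within cells. The split was also unnecessary, because it addresses a limitation of lipid antibodies. His probe can show Golgi, plasma membrane and endosomal PI(4)P in one preparation.

I recommend repeating the experiment with markers for all three:

1. Fix for 20 minutes at room temperature using PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde, prewarmed to 37°C.
2. Rinse twice and quench with 50 mM ammonium chloride in PBS for 20 minutes.
3. Wash on ice with 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂ (pH 7.2).
4. Stain on ice for 45–60 minutes in this buffer plus 0.5% saponin, 5% BSA and 500 nM probe.
5. After three cold washes, apply 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature. Quench, rinse and mount.

He can then pair background-subtracted intensities cell by cell. Spheroids do stain, but evidence for simultaneous detection is largely qualitative and from HeLa cells. He should verify that GSK-A1 mainly dims borders and PI4KIIIβ-IN-10 the Golgi.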